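From nearly empty electron microscope grids, I would have guessed that zinc barely assembles the protein vimentin. In fact it makes large bundles, visible on unwashed slides, which probably fail to stick to grids or get blotted away.

Charge-based enrichment of aortic proteoglycans misleads too. It selects molecules with charged sugar chains, so cleaved ends lacking those chains leave early and seem scarce. In both cases, preparation apparently decides which forms get seen.

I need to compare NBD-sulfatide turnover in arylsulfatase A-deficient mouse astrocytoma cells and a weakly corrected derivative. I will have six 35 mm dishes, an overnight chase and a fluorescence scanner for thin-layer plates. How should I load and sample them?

Harvesting means choosing a fraction, and anything that changes form may change fractions too. My breakdown products, like the bundles and cleaved ends, would miss the analysis, since they largely leave the cells. Cell extracts could make weak correction look like none.

I will therefore collect the chase medium, recover its lipids on C18, and quantify products beside standards on the plates.

Loading depends on a separate fact. Sulfatide is anionic and can be delivered like DNA, with FuGENE HD giving three to four times albumin's uptake in the deficient line. Per dish, I will dissolve 5 nmol in 1.5 µL methanol, mix with 1.5 µL reagent, load for 6 hours, wash, and take the medium 18 hours later.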